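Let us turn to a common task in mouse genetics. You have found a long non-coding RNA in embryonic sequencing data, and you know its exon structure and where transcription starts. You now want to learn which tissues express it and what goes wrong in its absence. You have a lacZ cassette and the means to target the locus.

The usual approach is to replace the entire gene and trust the remaining promoter to drive lacZ, but that can yield a knockout phenotype with no working reporter. At Hotair, near-complete replacement from exon 1 fails to report, whereas replacement from exon 2 reports faithfully. Lost regulatory or splicing elements might explain this. The evidence rests on one locus, and a validated exon 1 reporter needs no redesign.

So choose by purpose. For expression, preserve exon 1 and intron 1, and give lacZ its own start codon and Kozak consensus. For a surer null, delete more, since leftover RNA may function. For both, build both and compare phenotypes. If you inherit a line, predict from its own breakpoints and staining record.

Then stain about five heterozygotes near day 12.5 for up to 24 hours, with wild-type littermates and a proven lacZ line. Check the RNA in stage-matched wild types. When the RNA is present and the positive control works, blank heterozygotes point to the allele. When the RNA is missing too, try other ages or inducing conditions.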